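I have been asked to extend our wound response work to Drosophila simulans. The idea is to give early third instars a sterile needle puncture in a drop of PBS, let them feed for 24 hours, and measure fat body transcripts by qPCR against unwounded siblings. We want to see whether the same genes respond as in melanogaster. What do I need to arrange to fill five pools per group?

My pools depend on larvae reaching tomorrow with their organs in place. In melanogaster at this stage, puncturing in PBS can let gut and fat body burst out. Simulans is built so similarly that I will plan for the same loss. Simply wounding extra animals would cost time and leave the problem untouched.

Puncturing under mineral oil might prevent it, so that is my first alternative. I will set out 50 µL on a stack of eight parafilm sheets, with a PBS drop nearby, and go back and forth until I have done about 30 larvae in each. Everything else stays fixed: my hands, one needle, a lateral puncture in abdominal segment 7 or 8, and ten minutes on ice before fresh food. I will note extrusions immediately and count living larvae with melanized clots the next day.

Poor recovery from both drops will send me back to needle depth and handling. Good recovery from both will mean keeping PBS. If oil gives clearly more intact survivors, all five pools will come from oil, with the unwounded siblings getting the same oil and chilling.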